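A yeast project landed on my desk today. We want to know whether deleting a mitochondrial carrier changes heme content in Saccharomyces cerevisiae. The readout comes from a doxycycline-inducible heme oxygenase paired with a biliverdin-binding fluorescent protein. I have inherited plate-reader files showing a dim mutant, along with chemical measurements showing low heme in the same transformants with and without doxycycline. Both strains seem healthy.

What I am missing is a cell without the sensor. This reporter works by destroying heme, and withholding doxycycline does not guarantee that it is absent. A trace of enzyme might shift heme balance differently in the two backgrounds without slowing either. The chemistry would then confirm a real deficit that exists only with the construct, while the deletion by itself might raise heme.

My priority is therefore to put empty vector into both backgrounds. I will grow those beside the uninduced and induced sensor strains, using independent cultures as replicates and keeping medium, heme supply and harvest time the same.

Next I will measure heme chemically in all six groups and divide by biomass. For each condition I will take R = mutant heme / wild-type heme. The empty-vector R is my estimate of what the carrier deletion does.

To see whether the construct changes the answer, I will compute log(R with sensor) − log(R with empty vector), once for induced and once for uninduced cells, with confidence intervals from the replicates. A value clearly away from zero means it does. The two sensor ratios could match each other and both mislead me.

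I also want a western blot for tagged oxygenase in uninduced cells. A band would establish leakage, though it would not prove that leakage caused any discrepancy.

Finally, I will run both pyridine hemochrome and porphyrin fluorescence on the empty-vector samples. The second assay removes iron from heme and also picks up protoporphyrin already present, so I must subtract an unheated blank. If the directions still conflict, the question stays open.

The evidence for reversal is thin and comes from bacteria, so I cannot assume it happens in yeast. These controls are how I find out. For now, my summary will restrict the deficit to sensor-carrying cells.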